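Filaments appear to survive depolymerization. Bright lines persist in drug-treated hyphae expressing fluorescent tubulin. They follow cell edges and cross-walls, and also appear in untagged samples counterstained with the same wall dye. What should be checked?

The lines are most likely wall dye bleeding into the tubulin channel, since they follow walls and appear without the tag.

1. Image untagged hyphae with and without dye at identical settings. Lines only with dye confirm it, while lines in both indicate wall autofluorescence.
2. Image the tagged strain without dye, with drug and with solvent alone. Successful depolymerization should replace filaments with diffuse cytoplasmic fluorescence, sometimes leaving spindle pole dots.
3. If the counterstain is needed, use less, acquire channels sequentially and narrow the emission window, or choose a spectrally distant dye. For autofluorescence, try minimal medium or spectral unmixing.

Only filaments that persist inside tagged, unstained cells suggest incomplete depolymerization. In that case, confirm their position with a z-stack, then try fresh drug, a higher dose or longer exposure.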